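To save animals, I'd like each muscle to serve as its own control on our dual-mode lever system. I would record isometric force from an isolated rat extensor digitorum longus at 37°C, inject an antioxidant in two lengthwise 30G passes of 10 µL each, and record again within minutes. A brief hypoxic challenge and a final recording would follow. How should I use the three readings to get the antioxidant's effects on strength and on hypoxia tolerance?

Your first two readings are separated by two needle passes as well as by the antioxidant. Those passes alone cut maximal specific force in this muscle by about 30%, so a before-and-after comparison would show a large decline with an inactive compound too.

Keep the three readings, but assign muscles to untreated, dry-needle, vehicle and antioxidant groups on one timetable. Use the same grip and track for every pass, and stimulate at 100–200 Hz, since lower frequencies can miss the deficit. Expect the vehicle group's second reading to be about 0.7 of its first. Dry needle versus untreated isolates the procedure, while vehicle versus dry needle isolates the fluid.

For hypoxia, report the third reading both as absolute specific force and as a fraction of the second. Untreated and saline-injected muscles retain similar fractions, so that figure alone hides the injection loss.

Credit the antioxidant with changing strength only if its first-to-second change differs from vehicle's, and with protection only if it preserves force through hypoxia better than vehicle does.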